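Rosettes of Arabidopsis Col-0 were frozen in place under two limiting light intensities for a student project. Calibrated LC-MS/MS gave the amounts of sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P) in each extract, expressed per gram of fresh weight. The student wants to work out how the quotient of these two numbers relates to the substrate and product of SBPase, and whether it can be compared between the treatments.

Extraction pools everything in the leaf, so a calibrated peak reports T = A + U. Here A is the amount in the cycle, and U is any inactive pool or indistinguishable compound. Standards fix the scale of T without dividing it into its parts.

Under ¹³CO₂, suppose A turns over completely while U stays unlabelled. The unlabelled fraction at the plateau is then m₀ ≈ U/T, giving an active fraction f ≈ 1 − m₀. It follows that the ratio within the cycle equals the measured ratio multiplied by f_SBP/f_S7P.

That multiplier matters when SBP labels much less completely than S7P, as it does in maize and cassava. The material here is Arabidopsis, whose SBP labels like neighbouring intermediates. The multiplier is therefore close to one, and the expression reduces to the ordinary quotient of totals.

The student should calculate SBP/S7P directly for each rosette and compare treatments across replicates. Fresh weight cancels, and no adjustment is needed. A difference suggests that light shifts the balance between SBPase and other enzymes, without showing which one controls assimilation.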